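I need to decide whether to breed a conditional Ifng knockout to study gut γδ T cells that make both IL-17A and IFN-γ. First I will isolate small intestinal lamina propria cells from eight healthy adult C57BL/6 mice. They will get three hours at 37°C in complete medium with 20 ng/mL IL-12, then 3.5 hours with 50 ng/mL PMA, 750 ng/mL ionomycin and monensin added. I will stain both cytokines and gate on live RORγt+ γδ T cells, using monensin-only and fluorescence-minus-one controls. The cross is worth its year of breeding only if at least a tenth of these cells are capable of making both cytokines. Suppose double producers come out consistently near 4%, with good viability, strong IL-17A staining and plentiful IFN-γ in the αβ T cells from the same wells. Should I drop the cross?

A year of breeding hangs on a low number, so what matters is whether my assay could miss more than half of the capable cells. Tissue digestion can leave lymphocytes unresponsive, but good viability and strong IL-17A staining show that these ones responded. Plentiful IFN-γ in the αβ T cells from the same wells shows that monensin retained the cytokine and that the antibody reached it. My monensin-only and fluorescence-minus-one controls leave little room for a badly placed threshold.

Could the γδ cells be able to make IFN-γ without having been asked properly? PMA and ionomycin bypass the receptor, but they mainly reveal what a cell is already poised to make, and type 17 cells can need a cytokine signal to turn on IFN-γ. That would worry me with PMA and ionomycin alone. Adding IL-12 removes the worry only if it is the signal these cells respond to best, and my controls do not show that. Both the IL-17A and the αβ cells' IFN-γ can appear without priming. In intestinal RORγt+ γδ cells, it has been found experimentally that IL-23 reveals more IFN-γ producers than IL-12 does, and that the difference lies mainly in cells also making IL-17A. I could not have inferred that from my wells. Their retention of the IL-23 receptor is a plausible explanation, but the evidence is too thin to tell me whether 4% will become 10%.

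I will not drop the cross yet. I will split fresh preparations between 40 ng/mL mouse IL-23 and my present 20 ng/mL IL-12, each for three hours at 37°C without a transport inhibitor. Both will then receive 50 ng/mL PMA, 750 ng/mL ionomycin and monensin for 3.5 hours, with the same gates and controls. If double producers consistently reach a tenth with IL-23, I will start breeding, and if they remain well short, I will give up the cross.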